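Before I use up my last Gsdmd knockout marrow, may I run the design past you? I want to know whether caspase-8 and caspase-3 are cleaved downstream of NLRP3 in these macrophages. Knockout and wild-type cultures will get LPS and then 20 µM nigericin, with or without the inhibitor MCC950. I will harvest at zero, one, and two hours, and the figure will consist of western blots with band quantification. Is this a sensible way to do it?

Most people would reach for nigericin first, and here they would be right. It causes trouble when death is classified by appearance, because GSDMD-deficient macrophages can look necrotic, probably from osmotic swelling, while apoptotic caspases are active. That kind of experiment is better done with 5 mM ATP, timing a caspase-3/7 reporter against membrane leakage because pyroptotic cells activate the reporter too. Reports of the swelling are inconsistent across labs, so check it yourself if you ever move to imaging.

Your readout is cleavage on a blot, which does not depend on cell shape. Go ahead as planned.

Prime with 100 ng/mL LPS for three hours, and add MCC950 or vehicle before the nigericin. Collect the supernatant proteins together with the cells, since lysing wild-type cells release their contents. Probe for full-length and cleaved caspase-8 and caspase-3, load equal culture equivalents, and include an LPS-only lane. Strong cleavage in the knockouts that is prevented by MCC950 would place both caspases downstream of NLRP3.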